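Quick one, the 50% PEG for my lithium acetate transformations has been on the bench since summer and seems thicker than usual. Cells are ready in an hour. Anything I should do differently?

Make fresh PEG, since yours has probably lost water and overconcentrated PEG lowers efficiency. An hour is enough.

1. Add 5 g of PEG 3350 to about 4 mL of sterile water and warm to 50 to 60 °C, mixing until clear.
2. Bring it to 10 mL, filter sterilize if you can (it's slow), and cool to room temperature.
3. Use the usual 240 µL per 360 µL transformation mix, and seal the remainder tightly.

If you have no powder, borrow some solution or top yours up to its previous level, if known. Even unadjusted, the old stock will probably do for a routine plasmid, provided you plate all the cells, but I wouldn't risk a library or a difficult integration on it.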